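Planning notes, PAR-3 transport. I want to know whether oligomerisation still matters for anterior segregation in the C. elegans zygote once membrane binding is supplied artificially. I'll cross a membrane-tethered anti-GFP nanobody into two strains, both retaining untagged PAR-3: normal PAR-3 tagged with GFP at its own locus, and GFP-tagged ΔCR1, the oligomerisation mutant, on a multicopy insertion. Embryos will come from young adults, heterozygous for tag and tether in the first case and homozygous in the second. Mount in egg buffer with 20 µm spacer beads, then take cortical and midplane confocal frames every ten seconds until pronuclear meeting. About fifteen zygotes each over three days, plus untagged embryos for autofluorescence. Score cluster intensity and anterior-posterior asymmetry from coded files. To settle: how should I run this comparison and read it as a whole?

The strains differ in tether and GFP dose. Could that mimic an oligomerisation defect? Dose changes brightness, but transport depends mainly on membrane residence, diffusion and cortical flow. Untagged PAR-3 supports polarisation in both strains, so to abolish segregation, extra protein would have to disrupt polarisation or leave most GFP untethered. Either would show in these movies, as weak flow or poor membrane signal.

I'll run it as planned, subtract autofluorescence, align to pronuclear meeting and compare (anterior − posterior)/(anterior + posterior) membrane intensity per embryo, treating cluster brightness as descriptive. With flow and tethering intact, uniform ΔCR1 beside segregating controls means oligomerisation still matters. Comparable segregation means tethering can substitute.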